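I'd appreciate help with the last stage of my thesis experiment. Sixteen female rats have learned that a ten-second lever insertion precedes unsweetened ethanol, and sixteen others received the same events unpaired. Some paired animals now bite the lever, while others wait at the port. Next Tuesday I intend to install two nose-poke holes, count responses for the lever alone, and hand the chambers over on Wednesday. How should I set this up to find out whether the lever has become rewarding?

Keep the chambers until Friday and test on all four days. With an ethanol cue, Tuesday may show nothing even though preference appears later, perhaps only temporarily and only in your lever biters. Classify those sign-trackers now, using the training records.

Take out the port and withhold ethanol throughout. Give 2.5 seconds of lever for each of the first three active pokes, then after every two on average. The other hole does nothing. Allow 30 minutes from the first active poke, and stop at an hour if none comes.

Your effect is the paired rats' active-minus-inactive score less the unpaired rats' score. Put group, hole and session in one analysis, with prespecified, corrected contrasts that include sign-trackers against the remaining paired rats.

You may let everyone explore the holes briefly on Monday, with no lever or ethanol, but don't trade any test days for it. It doesn't ensure a first-test preference, and the idea that exploration hides one hasn't been established.

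Follow both holes across the week to check your own timing. The late effect is known from one laboratory, whereas groups using food cues commonly succeed in a single session without describing habituation.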